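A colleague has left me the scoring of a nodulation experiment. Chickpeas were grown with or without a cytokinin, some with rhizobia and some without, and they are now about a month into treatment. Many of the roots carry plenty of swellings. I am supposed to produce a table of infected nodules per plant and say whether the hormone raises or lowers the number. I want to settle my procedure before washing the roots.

Chickpea pseudonodules induced by cytokinin can become pink inside as they mature, with no rhizobia present. Neither colour nor peripheral vascular bundles will tell me what is infected.

So I will section through the middle of every swelling, however pink, and apply 0.05% toluidine blue at pH 4.4. I am looking for enlarged central cells filled with dark purple. If several sections reveal just small, clear cells, I will enter it as uninfected. The colour finding rests on little evidence, so I will first compare my hormone-only and rhizobia-only plants.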